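A method that knows its target by one feature will report nothing when the target turns up without it. Consider scabies. Readers search skin scrapings for mites, eggs and droppings, but blades chop mites and hatching breaks shells. Slides holding only pieces can be passed as negative.

Or consider peptide β-sheets, recognised by an X-ray peak at 4.8 Å. Some fibrils lack it, possibly through oblique packing, although infrared spectroscopy still finds their sheets. The mechanisms differ, but both negatives overreach.

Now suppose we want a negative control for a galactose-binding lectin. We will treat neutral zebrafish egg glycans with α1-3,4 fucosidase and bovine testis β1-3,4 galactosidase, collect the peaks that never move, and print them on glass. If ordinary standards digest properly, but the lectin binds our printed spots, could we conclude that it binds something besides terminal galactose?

Here a peak shift is our whole mite, our X-ray peak. By collecting what stays put, we select any galactose the enzyme misses, and might condemn a perfectly good lectin.

And zebrafish eggs do make a form it misses. Their Galβ1-4Gal cap survives this galactosidase and stops the fucosidase too, so those spots cannot be presumed galactose-free. Before printing, use LC-MS to flag hexoses beyond three core mannoses and one galactose per antenna, and examine resistant peaks by MS/MS. Accept a peak as a negative control only when composition or structural analysis excludes terminal galactose.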